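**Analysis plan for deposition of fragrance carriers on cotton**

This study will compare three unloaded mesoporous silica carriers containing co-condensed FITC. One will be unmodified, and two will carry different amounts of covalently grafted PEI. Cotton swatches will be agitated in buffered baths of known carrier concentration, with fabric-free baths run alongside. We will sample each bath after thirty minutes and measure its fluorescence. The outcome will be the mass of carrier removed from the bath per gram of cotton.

**Calibration.** Each carrier will be quantified against its own standards. A shared curve would assume that surface treatment leaves brightness unchanged, yet adsorbed PEG-PEI dims this type of silica roughly 5- to 20-fold in HEPES at pH 7.2. Whether grafted PEI does likewise is an open question, so we will take the precaution. If a modified carrier were dimmer, the unmodified curve would understate what remained in its bath and misstate the mass deposited.

**Brightness.** Before the deposition runs, we will suspend each carrier at 1 mg/ml in 25 mM HEPES, pH 7.2, excite at 488 nm and record peak emission. All three values will be reported. No factor obtained for one carrier will be applied to another.

**Preparation and reading.** Every run will follow these steps.

1. We will reserve part of each carrier's dosing suspension and serially dilute it in the sample medium, covering the range up to the starting concentration. Carrier-free medium will serve as the blank.
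2. Every bath sample, standard and blank will receive one volume of 10 M NaOH per nine volumes, for a final concentration of 1 M.
3. All tubes will be rocked overnight to dissolve the silica.
4. The samples, blanks and all three standard series will be read together at 490 nm excitation and 520 nm emission.

**Calculation.** We will fit a separate line for each carrier, plotting blank-corrected signal against concentration before alkali addition. Bath concentration will be (signal − blank)/slope, using that carrier's line. Because standards and samples are diluted equally, the NaOH requires no further correction.

**Comparison.** For each carrier, we will subtract the concentration in the cotton bath from that in its fabric-free bath, multiply by bath volume, and divide by the dry mass of the swatch. The carriers will be ranked on these values, expressed as milligrams per gram of cotton.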